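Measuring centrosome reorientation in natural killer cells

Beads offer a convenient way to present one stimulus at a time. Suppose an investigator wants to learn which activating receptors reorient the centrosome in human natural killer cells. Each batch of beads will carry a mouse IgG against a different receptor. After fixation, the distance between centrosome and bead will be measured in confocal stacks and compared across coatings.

Such a distance is interpretable only once the bead is known to be outside the cell. Jurkat and primary human T cells can engulf anti-CD3 beads, and their uptake depends on the coating. With natural killer cells and other antibodies, this is a risk to test for every batch, because an enclosed bead and a surface contact can give identical distances.

The test relies on antibody access. Fixed cells are exposed to fluorescent anti-mouse IgG before permeabilization. Exposed bead surfaces acquire the label, enclosed beads remain unlabeled, and free beads confirm that the stain works. With a membrane or actin counterstain, 50–100 contacts per coating are then classified in z-stacks as external, deeply wrapped or enclosed.

Where uptake is rare and similar across coatings, measure distances for external beads alone and state how many contacts were excluded. Extensive exclusion is less safe, since the remaining cells may not represent the population. Where uptake is common or varies among coatings, immobilize the antibodies on flat glass and score whether the centrosome lies centered against that surface.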